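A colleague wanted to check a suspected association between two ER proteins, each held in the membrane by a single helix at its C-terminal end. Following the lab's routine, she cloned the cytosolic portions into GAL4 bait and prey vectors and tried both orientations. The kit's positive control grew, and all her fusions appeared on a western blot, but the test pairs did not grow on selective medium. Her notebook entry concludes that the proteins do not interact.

The conclusion goes beyond what she tested. Both proteins lacked their anchor regions, which can carry the binding site or hold partners in the right arrangement. Good expression and a working kit control cannot rule out that loss. Although the reporters are nuclear, intact tail-anchored proteins can give selective signals in this assay.

She should reclone both complete coding sequences, native stops included, behind the GAL4 domains, and regard these as the real test. Her existing plasmids become the deletion comparison. In each orientation, she should plate the intact pair, both mixed pairs and the shortened pair under histidine and adenine selection. Empty vectors and an unrelated protein tail-anchored in the ER belong beside them.

If only anchored pairs grow and the controls do not, the signal depends on the anchor region, and co-localization and reciprocal co-immunoprecipitation should follow. The precedent is narrow, so success is not assured. Another blank result would call for split-ubiquitin or a native-host assay. For now, the entry should read, "No interaction detected between the cytosolic fragments."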